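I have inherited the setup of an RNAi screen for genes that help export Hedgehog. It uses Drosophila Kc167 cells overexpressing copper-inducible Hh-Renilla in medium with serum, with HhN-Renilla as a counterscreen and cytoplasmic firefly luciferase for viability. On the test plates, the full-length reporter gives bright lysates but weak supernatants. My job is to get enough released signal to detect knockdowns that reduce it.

The usual fix would be stronger induction, but that could just pile up precursor in the endoplasmic reticulum. Hh needs cholesterol to cleave itself, fly cells cannot make any, and our serum may already be falling behind.

So I will feed cholesterol first. Both reporters will get a water-dispersible concentrate for five days, at every medium change, and through 36 hours with 100 µM copper sulfate. I will try 0, 0.5×, 1× and 2×, taking 1× as 4 µL per mL of 250× stock, and include the carrier by itself.

From a signalling-domain blot of lysates, I need f = processed/(processed + precursor). The screen gets the lowest dose where f stops climbing and firefly stays steady. I will log dose and f beside R, the ratio of medium to lysate activity.

I only know this effect from S2 cells, so I need to see it here. If supply was the bottleneck, full-length f and R should both improve, while HhN release should gain nothing.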